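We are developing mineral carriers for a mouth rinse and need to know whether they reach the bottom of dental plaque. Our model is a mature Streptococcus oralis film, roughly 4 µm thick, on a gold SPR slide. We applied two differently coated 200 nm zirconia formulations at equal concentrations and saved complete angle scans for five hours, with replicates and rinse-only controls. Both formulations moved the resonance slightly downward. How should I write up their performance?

Hold off on reporting that either carrier failed. Loosening within the bottom 300–400 nm, the region the plasmon probes, can outweigh the angle increase from incoming particles for something like eight hours. Your downward shifts establish neither exclusion nor detachment.

Dip depth is more informative this early, since scattering near the gold lifts the minimum.

1. Fit the bottom of each unrescaled dip to obtain its reflectivity R and angle θ.
2. Subtract the values at injection, then the corresponding rinse-only changes, to get ΔR and Δθ.
3. Compare the carriers by how quickly and how far ΔR rises and stays above the spread of controls and replicates.
4. Plot ΔR vertically against Δθ. Upward movement suggests penetration even when the trace heads left.

Leave out waveguide tracking, as that weak feature may disappear in a film of this thickness.

This readout has little validation across organisms and materials, so check your zirconia's location with confocal sections. Rearranged plaque can also lift the minimum, while a weakly scattering carrier could arrive without moving it.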